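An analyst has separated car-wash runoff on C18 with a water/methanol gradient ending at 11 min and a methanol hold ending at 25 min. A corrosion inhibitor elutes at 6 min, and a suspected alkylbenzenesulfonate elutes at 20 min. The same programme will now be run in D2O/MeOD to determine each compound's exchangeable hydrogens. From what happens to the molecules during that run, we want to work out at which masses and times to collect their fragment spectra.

Each of n hydrogens on O, N or S exchanges, adding 1.00628 Da. Ionisation adds or removes a deuteron, so [M+D]⁺ gains (n+1) × 1.00628 and [M−D]⁻ gains (n−1) × 1.00628.

The solvent also governs retention. During a steep gradient, rising solvent strength probably overwhelms small differences between eluents, so the inhibitor starts with 6 ± 0.4 min.

During the hold, composition is constant and nothing masks those differences. This explanation is unproven and does not give the direction. Empirically, surfactants with a polar head and long apolar tail can arrive up to about 10 min sooner, as sharper peaks near the gradient's end, G.

The window must therefore open at about G − 2 min. Because some late compounds do not move, it must close after the normal time. For the sulfonate, acquire and match from 9 min to beyond 20 min, checking 11–14 min first.

Since this rule rests on one column type, test late surfactant standards in both eluents before narrowing it. Confirm pairs by accurate mass, fragments and homologues.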